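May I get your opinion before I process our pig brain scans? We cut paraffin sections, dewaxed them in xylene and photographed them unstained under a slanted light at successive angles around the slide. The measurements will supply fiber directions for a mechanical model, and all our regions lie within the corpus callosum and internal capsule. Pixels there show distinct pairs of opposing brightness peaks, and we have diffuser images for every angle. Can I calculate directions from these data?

A hasty decision to reject these scans would waste usable data. Dewaxing pushes gray matter orientations into noise, so cortical work calls for scanning in paraffin. Your regions are entirely white matter, which stays measurable after xylene, so proceed as planned. Divide each image by its blurred, normalized diffuser image, pair each pixel's peaks about 180° apart, and compute (φ₁ + φ₂)/2, modulo 180°. Treat multiple pairs as crossings, and pass the resulting in-plane directions to your model. You do not need new sections.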